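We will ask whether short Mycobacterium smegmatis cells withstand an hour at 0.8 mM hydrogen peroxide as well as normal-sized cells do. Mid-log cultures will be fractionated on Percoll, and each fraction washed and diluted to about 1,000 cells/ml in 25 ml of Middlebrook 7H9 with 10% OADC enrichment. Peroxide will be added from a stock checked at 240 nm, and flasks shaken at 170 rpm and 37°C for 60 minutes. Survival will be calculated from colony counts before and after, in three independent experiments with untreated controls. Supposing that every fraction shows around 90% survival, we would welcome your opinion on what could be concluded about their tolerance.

Standard OADC enrichment contains catalase, included to protect mycobacteria from peroxide in the medium. At 10% enrichment, each flask holds roughly 3–4 µg/ml of the enzyme. Could the dose last an hour? Consumption by only 1,000 cells/ml would be negligible, but that much catalase should destroy most of the 0.8 mM peroxide within minutes, possibly sooner. Checking the stock at 240 nm confirms only what was added.

Survival of around 90% in every fraction would therefore say little about tolerance. Sensitive and tolerant cells could both survive such a brief pulse, and the untreated controls and independent repeats would not reveal the lost dose. You could not conclude that short cells withstand peroxide as well as normal-sized cells do.

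Run the challenge with washed cells in 7H9 containing a catalase-free supplement, such as albumin, dextrose and saline. Measure peroxide at the start and at intervals, including in a cell-free flask, and add catalase only to stop the exposure before plating. Compare fractions at a dose that measurably kills unfractionated cells.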